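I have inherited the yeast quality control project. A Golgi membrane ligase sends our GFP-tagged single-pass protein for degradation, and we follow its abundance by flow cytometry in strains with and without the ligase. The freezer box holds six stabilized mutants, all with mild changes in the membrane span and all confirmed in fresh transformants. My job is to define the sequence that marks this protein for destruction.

Do I know that any particular sequence is needed? The ligase might accept a featureless helix, with these six changes each introducing an obstacle. Fresh transformants would reproduce that just as faithfully. I will convert the full hydrophobic stretch to valines, preserving its length, anchoring residues, flanks and cytosolic lysines. Without ligase, its abundance and location must resemble wild type, or the test tells me nothing. If ligase-dependent degradation persists, the side chains I removed are unnecessary, and the mutants probably interfere. If degradation stops, I have grounds to pursue a sequence requirement.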